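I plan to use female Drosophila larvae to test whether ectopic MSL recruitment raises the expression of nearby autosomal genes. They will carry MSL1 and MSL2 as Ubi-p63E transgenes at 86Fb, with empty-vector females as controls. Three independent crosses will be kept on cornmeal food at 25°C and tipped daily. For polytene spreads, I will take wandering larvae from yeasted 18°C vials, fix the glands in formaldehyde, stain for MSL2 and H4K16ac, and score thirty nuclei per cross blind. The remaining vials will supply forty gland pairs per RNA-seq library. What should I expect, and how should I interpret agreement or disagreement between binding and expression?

Supplying MSL2 to females will do more than recruit the complex to autosomal sites. It should also induce roX RNAs and assemble dosage compensation machinery on both X chromosomes, while extra MSL1 removes a limit that would otherwise soften the effect. Assuming my MSL2 transgene lacks the untranslated regions through which Sex-lethal represses it, ubiquitous expression risks killing females or severely delaying them before wandering. I am confident about the direction of that effect, though less sure of its severity at these expression levels. Rare survivors could be the weakest expressers, with poor glands and transcriptomes dominated by sickness.

The shared 86Fb site and empty vector should account for insertion and marker effects, and blind scoring across three crosses is adequate for reproducible bands. Neither addresses that toxicity. Rearing at 18°C with yeast improves polytenes, but also changes growth and potentially transgene output, so binding in those larvae need not describe the ones sequenced at 25°C.

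If healthy females emerge, I expect strong MSL2 and H4K16ac on the X, fewer autosomal bands, and modest nearby increases, generally below twofold. Agreement would support local activation if genes under those bands rise relative to comparable unbound autosomal genes. Binding without acetylation would suggest an incomplete complex, while acetylated bands without increased RNA could reflect unresponsive genes or the coarse resolution of spreads. Expression changes away from bands could easily follow from X overexpression.

Before collecting anything for libraries, I will run one pilot cross at each temperature, counting wandering transgenic females against controls and noting their delay and gland size. I will then take both spreads and RNA from the same vials, under whichever condition yields enough healthy females. If neither does, I will hold the sequencing, because this ubiquitous design could not separate local activation from toxicity.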